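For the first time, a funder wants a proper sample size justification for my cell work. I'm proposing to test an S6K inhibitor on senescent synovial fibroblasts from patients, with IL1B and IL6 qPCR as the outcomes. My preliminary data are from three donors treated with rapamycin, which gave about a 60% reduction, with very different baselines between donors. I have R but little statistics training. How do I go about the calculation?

Base the calculation on a paired t-test, with donors as your sample size and each donor's cells receiving both vehicle and inhibitor. Pairing largely removes the baseline differences, so what matters is how much the response varies between donors.

For each pilot donor and gene, average the technical replicates and calculate ΔCt (target minus reference). Subtract the vehicle ΔCt from the rapamycin ΔCt, then take the standard deviation of those three differences. Stay on this scale, where a 60% reduction is about 1.3 cycles.

Next, choose the smallest effect worth detecting. I wouldn't assume 60%, because small pilots are imprecise and an S6K inhibitor blocks only part of what rapamycin does. In RAS-induced senescent fibroblasts, LY2584702 lowers IL1B only slightly despite blocking S6 phosphorylation. Your cells and compound may differ, but without data I'd use 20% as a planning guess and allow for no change. A 20% reduction is 0.32 cycles, 40% is 0.74 and 50% is one. With an illustrative SD of one, run:

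power.t.test(delta = 0.32, sd = 1, sig.level = 0.025, power = 0.8, type = "paired")

The 0.025 splits the usual 0.05 between your two genes. This gives about 95 donors. If that's impractical, aim to detect or exclude a large effect: delta = 1 needs 13. Substitute the SD of your more variable gene, but show a range, since three donors give a shaky estimate. For one cycle, an SD of 0.75 needs about nine donors, and 1.5 needs about 24. Add 15 to 20% for failed cultures. If that exceeds your tissue supply, make one gene the primary outcome and test at 0.05, which brings 13 down to ten.

With your own numbers, the justification could read: "Rapamycin reduced expression by approximately 60% in three donors, but S6K inhibition may do much less. Thirteen donors provide at least 80% power per gene to detect a 50% reduction, assuming an SD of paired differences of one cycle (two-sided paired t-test, alpha 0.025). Smaller reductions may go undetected, so we will report confidence intervals showing which effects can be excluded. We will recruit 16 to allow for culture failure."

If you have frozen cells, try the actual inhibitor on those three donors before submitting, since the effect size is the assumption a reviewer is most likely to question. Measure both transcripts, because phospho-S6 only confirms drug activity.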